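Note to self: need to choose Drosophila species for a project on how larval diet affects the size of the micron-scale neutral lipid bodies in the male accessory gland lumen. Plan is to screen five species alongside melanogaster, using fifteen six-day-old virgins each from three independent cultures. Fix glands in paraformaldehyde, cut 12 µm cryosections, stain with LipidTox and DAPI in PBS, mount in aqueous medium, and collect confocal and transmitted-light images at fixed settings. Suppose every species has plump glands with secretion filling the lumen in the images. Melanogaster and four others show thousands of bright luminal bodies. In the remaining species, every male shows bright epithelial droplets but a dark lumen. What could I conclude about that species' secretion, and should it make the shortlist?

Five species show luminal bodies, while the sixth has a dark lumen in all its males across three cultures. The natural reading is that it does not package neutral lipid into micron-scale secreted bodies, which would leave me nothing to measure.

If that species were actually full of such bodies, the likeliest explanation would be that they escaped from the cut sections. A watery secretion might fix poorly and wash away during staining, while droplets enclosed in cells stayed behind. But that should leave an empty or patchy lumen, and these images show secretion filling it. Bodies could drop out at the cut faces, but losing thousands throughout 12 µm of retained material, in every male, seems implausible.

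A staining failure fits no better. The epithelial droplets show that the dye and imaging work in the very same section, and cutting exposes the lumen directly. There is no solvent or detergent step to extract lipid. Fixed settings could hide a faint signal, but micron-scale neutral lipid cores should be visible when neighboring droplets are bright.

Immaturity and recent emptying are also poor explanations, because these are six-day-old virgins with plump, full glands. Three independent cultures make one bad batch of larvae unlikely. A different diet might induce bodies, but that is a speculative basis for a size study when four other candidates already have them.

The real limit is what the stain reports. The secretion could still contain polar lipids, membrane vesicles or a little neutral lipid dispersed in particles too small to detect, so I could not call it lipid-free.

I would conclude that this species lacks detectable micron-scale neutral lipid bodies in its secretion at this age and on this diet, and leave it off the shortlist. My only check would be to look through the existing transmitted-light images for unstained spheres or round holes in the secretion, which I do not expect to find. I am confident enough to proceed with melanogaster and the four positive species without another experiment.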